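Can a cell respond while its standard marker stays blank? Stimulating an engineered Gs-coupled receptor in mouse appetite neurons makes the animals eat, yet the customary activation stain, c-fos, shows no detectable increase. The reason is unknown, although staining for phosphorylated CREB does register the signal. Any marker lying downstream of an event may fail to follow it.

**Exercise.**

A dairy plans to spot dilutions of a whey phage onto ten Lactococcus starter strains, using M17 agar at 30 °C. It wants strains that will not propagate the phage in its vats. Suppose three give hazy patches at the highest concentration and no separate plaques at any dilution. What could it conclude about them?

**Solution.** The evidence is again the absence of a later consequence, which cannot exclude an earlier event. Phage replication matches receptor signalling, and plaques match the stain, since they need sustained spread through agar as well as progeny. Some Klebsiella isolates with this pattern multiply phage in liquid. For Lactococcus that is a suspicion, but the dairy risks approving a strain that seeds its vats.

The three strains are unresolved and cannot yet be called non-hosts. Add about 0.1 phage per cell to growing broth cultures at 30 °C. Titrate cell-free samples on the propagation strain initially and after 24 hours, with phage in sterile medium for comparison. Run duplicates on two occasions. A host should show a repeatable increase exceeding both counting error and any change in that control.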